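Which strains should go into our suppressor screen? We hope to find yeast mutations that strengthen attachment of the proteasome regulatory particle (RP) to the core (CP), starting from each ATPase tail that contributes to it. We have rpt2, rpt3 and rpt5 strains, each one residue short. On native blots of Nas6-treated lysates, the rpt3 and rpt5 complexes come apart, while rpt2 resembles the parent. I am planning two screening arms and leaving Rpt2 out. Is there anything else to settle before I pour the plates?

Make an rpt2 allele lacking all three HbYX residues before you drop that arm. Your pattern is what single-residue truncations are expected to give, even though Rpt2 does contribute. They are enough to sensitize Rpt3 and Rpt5, whereas Rpt2 shows its smaller effect only after the whole motif is removed. Your screen would therefore exclude a relevant tail. The full deletion is viable and leaves a workable amount of 26S.

Qualify the new strain as follows.

1. Lyse it alongside the parent and your rpt3 strain, which is a good positive control. Include 1 mM ATP and 5 mM magnesium chloride. Replacing ATP with ATPγS would largely conceal the defect.
2. Give each lysate 0, 0.1 and 1 µM Nas6, since weakened complexes may look intact until challenged. Increase the dose if the change is slight. Normal proteasomes withstand 10 µM.
3. Probe native blots for RP and CP. Require both fewer doubly capped complexes and more free RP than in that strain's zero-dose lane. Do not rely on activity overlays, because tail mutations can also affect the gate.
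4. Confirm that ATPγS pretreatment blocks dissociation and that Rpn14 does not cause it. Avoid Hsm3 as a negative control, since it dissociates normal proteasomes too.
5. Overexpress Nas6 and test growth at high temperature. This checks the result in cells and tells you whether the growth defect is tight enough for a selection.

If material is limiting for the blots, consider a NAS6 deletion, which replenishes 26S in Rpt3 docking mutants.

The evidence for Rpt2 consists of qualitative gels and growth, with no affinity measurement, so let your own plates decide whether a third arm is practical. When suppressors appear, remember that Nas6 resistance does not establish restored docking. This assay also cannot tell whether Nas6 actively separates particles or captures RP after release.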